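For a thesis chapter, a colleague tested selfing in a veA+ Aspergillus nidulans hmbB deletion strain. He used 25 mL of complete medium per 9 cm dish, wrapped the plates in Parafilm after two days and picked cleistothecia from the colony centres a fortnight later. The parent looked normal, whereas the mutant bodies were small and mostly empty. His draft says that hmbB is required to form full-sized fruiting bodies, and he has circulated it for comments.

The claim goes beyond what these plates can show. Sealing can make this mutant appear less than half its attainable diameter and cut spore yield several hundredfold. The parent gives no warning because it tolerates either closure. Merely removing the Parafilm will not help at ordinary depth.

He should repeat both strains on 40–45 mL per dish, with lids unsealed from the start, at 37 °C in complete darkness. Colonies need room for free edges, where the occasional full-sized cleistothecia develop. Sealed and 25 mL unsealed plates belong alongside, since the evidence is slim and the best volume may depend on his dishes.

Separate plates should be harvested at two, four and six weeks, with checks for drying. Spores become plentiful late, while viability drops towards zero. At each harvest he should record how common large and miniature bodies are, then measure and individually crush at least ten cleaned ones, keeping the classes apart and excluding reddish granules from spore counts. Plating 100,000 or more mutant spores will test viability, which he should expect to remain poor.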